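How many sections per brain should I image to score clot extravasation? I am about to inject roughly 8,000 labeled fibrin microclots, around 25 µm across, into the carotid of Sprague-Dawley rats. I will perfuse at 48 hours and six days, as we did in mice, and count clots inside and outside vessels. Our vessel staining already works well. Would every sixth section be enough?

Your first collection is at 48 hours, with small fibrin clots in rats. Unlike in mice, these can vanish from vessels and surrounding tissue within a day, so even imaging every section may find none. Move sampling into the first hours. The evidence is sparse, so check your batch at 0, 1, 3, 6 and 24 hours, then choose section spacing from those counts. Mix in a small, counted dose of contrasting polystyrene microspheres to distinguish clearance from a missed injection. To study extravasation at six days, use microspheres, whose proportions will not represent fibrin.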